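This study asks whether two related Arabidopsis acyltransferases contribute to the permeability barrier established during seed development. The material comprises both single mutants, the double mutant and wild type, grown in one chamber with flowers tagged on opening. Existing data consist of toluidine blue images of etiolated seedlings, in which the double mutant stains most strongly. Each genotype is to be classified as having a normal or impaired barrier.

The primary outcome will be the fraction of uninjured, dissected embryos stained after one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 and five rinses. Only fully expanded, undried embryos will qualify, because wild-type permeability does not begin declining until around mid torpedo. A wild-type age series will fix the harvest date, and stage will be verified in every genotype. Widespread wild-type staining will prompt a review of staging and handling. Seedling images will be supporting evidence only, since leakage can arise after germination. Leakage confined to seedlings will not count as embryonic impairment.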